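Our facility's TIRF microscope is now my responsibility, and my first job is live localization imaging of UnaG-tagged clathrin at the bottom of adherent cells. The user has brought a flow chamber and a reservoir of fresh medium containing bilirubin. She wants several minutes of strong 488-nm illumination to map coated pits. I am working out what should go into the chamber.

Flowing aerated medium would waste photons and invite light damage. UnaG's photo-oxidative blinking continues with oxygen scavenged, with events about five times longer and richer in photons. I will fill the chamber with phenol-red-free, high-glucose DMEM (75 mM HEPES, pH 8, 2% w/v glucose), freshly adding 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. This should also permit hours of survival after up to 15 minutes at 300 W/cm². That evidence comes from epi-illumination of one cell line, so I will check her cells' movement and viability afterwards.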